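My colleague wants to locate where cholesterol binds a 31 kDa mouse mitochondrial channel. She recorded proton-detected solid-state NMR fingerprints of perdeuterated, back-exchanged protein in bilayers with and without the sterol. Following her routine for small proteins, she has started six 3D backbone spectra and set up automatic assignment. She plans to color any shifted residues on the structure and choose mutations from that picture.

These spectra report each carbon through an amide, so overlapping amides scramble the connections between residues. In a channel this large, her routine might identify only a quarter of the residues and miss the binding surface.

She should schedule one extra pair now: 4D (H)COCANH plus (H)(CO)CACONH if sensitivity permits, or nitrogen-linking 3D (H)N(CA)(CO)NH plus (H)N(CO)(CA)NH. Either may approximately double her assignments, whereas more spectra probably offer little. Since that benefit is sparsely documented, she should compare coverage before and after adding the pair, and verify assignments before choosing mutations.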